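A hasty reader, seeing an RNA band vanish when one more nucleotide is added to a polymerase assay, might blame a spoiled stock. But with one enzyme and an ill-fitting primer, good nucleotide does this, probably by displacing the primer from the active site.

Now consider yeast engineered to carry enzymes on their fat droplets. Two anchored enzymes that each raise output can together do worse than the better one alone, probably because droplet space runs short. In both settings, nothing need be defective, since sharing one location can be enough to reduce performance.

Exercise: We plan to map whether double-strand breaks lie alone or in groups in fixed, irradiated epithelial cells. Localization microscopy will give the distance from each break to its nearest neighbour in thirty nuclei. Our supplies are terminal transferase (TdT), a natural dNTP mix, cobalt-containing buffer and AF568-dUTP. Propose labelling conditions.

Solution: Two of the supplies need the same location, so favouring one can shut out the other. TdT's active site is the counterpart of the polymerase site and the droplet surface. The dye nucleotide is the component at risk, and the natural dNTPs are what crowds it. Every missed break removes somebody's neighbour, so distances would tend to read long and pairs would pass for solitary breaks.

The familiar apoptosis conditions, an hour with excess dNTPs, do lose breaks. The probable reason is that natural nucleotides are incorporated much more quickly, so some tails carry no dye. The remedy comes from practical optimization and cannot be calculated from the analogies. Mix 50 µM AF568-dUTP with only 10 µM total dNTPs, using 100 µL and about 4 µL of kit TdT per coverslip. Incubate for about 12 hours at 37 °C in a dark, thoroughly humidified chamber.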